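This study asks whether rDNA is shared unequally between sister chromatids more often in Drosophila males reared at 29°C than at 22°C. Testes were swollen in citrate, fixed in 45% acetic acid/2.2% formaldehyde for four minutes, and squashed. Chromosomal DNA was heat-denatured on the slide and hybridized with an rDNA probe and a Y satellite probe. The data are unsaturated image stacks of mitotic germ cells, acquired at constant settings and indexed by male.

**Suitability of the material.** The existing preparations will be analyzed as they are. Fixation in 45% acetic acid is a concern in CO-FISH, where signal must depend on selective digestion of a BrdU-containing strand. There, acid damage probably lets exonuclease III attack either strand, placing signal on the wrong sister. These chromosomes were denatured by heat, so both sisters are meant to hybridize, and no inference depends on strand identity. The standard fixative is appropriate and will also be used for any further samples.

**Measurement.** A scorer unaware of rearing temperature will identify the Y chromosome by its satellite signal and retain spreads in which the sister rDNA signals are resolved. After subtracting local background, the scorer will record their integrated intensities, A and B. Asymmetry will be calculated as |A − B|/(A + B).

**Comparison.** Values will be averaged within each male, and the difference between temperatures will be reported with a 95% confidence interval, using males as replicates. Intensity will be interpreted as a relative measure of rDNA content.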